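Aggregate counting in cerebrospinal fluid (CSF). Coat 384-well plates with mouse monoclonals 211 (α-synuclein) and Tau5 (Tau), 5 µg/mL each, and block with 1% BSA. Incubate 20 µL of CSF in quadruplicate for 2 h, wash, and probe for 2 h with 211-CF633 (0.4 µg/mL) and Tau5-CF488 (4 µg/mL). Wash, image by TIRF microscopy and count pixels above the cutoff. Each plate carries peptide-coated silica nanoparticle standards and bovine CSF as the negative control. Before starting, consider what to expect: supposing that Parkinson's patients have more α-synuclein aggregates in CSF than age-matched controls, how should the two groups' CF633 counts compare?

Because 211 both captures and detects, a captured monomer has no free epitope for the probe, but it could still occupy capture sites. At roughly 1 ng/mL, your 20 µL contains about 1–2 fmol of α-synuclein, against perhaps tens to hundreds of fmol of active sites. Monomer would need to be tens of times more abundant to compete seriously. Your probe, at about 2.7 nM, is likewise in vast excess over femtomolar to picomolar aggregates.

Capture will probably be incomplete, since large aggregates diffuse only a few tenths of a millimetre in two hours, through liquid about 2 mm deep. That lowers counts in both groups, and would erase the difference only if the patients' aggregates were much slower to arrive.

Human anti-mouse antibodies could bridge capture and probe, and bovine CSF would not reveal this. However, CSF contains only a few thousandths of the serum IgG concentration, and far less IgM. A strongly positive donor could still give an outlier, but individual bridges carry few dyes compared with aggregates and are less likely to pass the cutoff. To distort the comparison, interference would have to be common and unevenly distributed between groups, which is unlikely. You can recheck samples unusually bright in both channels with excess irrelevant mouse IgG.

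Expect higher CF633 counts in the Parkinson's group, probably with overlap between individuals and with many controls above the bovine blank. The count ratio need not equal the aggregate number ratio, because size and brightness also affect pixel counts.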